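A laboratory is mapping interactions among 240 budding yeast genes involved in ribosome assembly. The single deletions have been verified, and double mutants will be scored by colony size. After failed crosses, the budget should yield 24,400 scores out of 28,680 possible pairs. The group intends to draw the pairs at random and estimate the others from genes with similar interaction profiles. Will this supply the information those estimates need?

Start with how two genes are compared. A third gene helps only if it has been scored against both. If each pair is measured with probability f, that happens with probability f², so N genes supply about Nf² shared partners.

Alternatively, crossing m random reference genes against everything leaves a fraction of roughly (1 − m/N)² unmeasured. Setting this equal to 1 − f gives m ≈ N(1 − √(1 − f)) partners common to all genes. Such a panel can impute better when half or more of the map is missing, probably because scattering then leaves too little overlap to identify neighbors.

Here, however, f = 24,400/28,680 ≈ 0.85. Scattering provides about 174 shared partners, while the panel would contain about 147. Overlap is plentiful, and coverage is well above the roughly 60% at which scattering is preferred.

Go ahead with the random draw. Because findings on these designs vary between laboratories, withhold some scores from all similarity calculations, features and fitting, and check their correlation with the predictions.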